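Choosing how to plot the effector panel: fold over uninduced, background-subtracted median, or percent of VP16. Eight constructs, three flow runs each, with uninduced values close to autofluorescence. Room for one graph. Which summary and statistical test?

I'd plot background-subtracted median fluorescence. Fold over uninduced divides by something close to noise, while percent of VP16 adds that control's error to every value, though it's useful if instrument settings changed between runs.

Subtract each run's autofluorescence and show the three induced values per construct as dots, with their geometric mean, on a log axis. Include VP16 and your negative control, with uninduced values in grey. If values reach zero or below, use a symlog axis and arithmetic means instead.

Test the log-transformed induced medians by ANOVA with construct and run as factors, followed by Dunnett's test against the negative control, ideally the DNA-binding domain alone. Use unsubtracted medians for this if any are near background. Your n is three runs, however many cells you collected.

The DNA-binding domain can sometimes raise expression itself, so credit an effector only with the excess over it. Without that control, report inducible expression and leave the effector's contribution open.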